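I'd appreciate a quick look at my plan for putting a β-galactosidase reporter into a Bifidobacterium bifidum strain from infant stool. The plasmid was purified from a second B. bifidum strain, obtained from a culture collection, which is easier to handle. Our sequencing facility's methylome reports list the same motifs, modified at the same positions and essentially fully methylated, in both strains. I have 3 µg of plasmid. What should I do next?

Most people would simply electroporate the preparation they already have, and here that is right. A relative's plasmid can do worse than unmethylated DNA when the two strains methylate differently, which is why dam⁻ dcm⁻ E. coli is the default when compatibility is unknown. Your methylome reports establish a match, so there is no reason to change hosts.

Chill 100 µL of competent cells with 250 ng of plasmid for 15 minutes. Pulse in a 1 mm cuvette, initially at 1.5 kV for about 5 ms. Recover anaerobically for 2.5 hours at 37°C, then plate selectively beside a no-DNA control.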